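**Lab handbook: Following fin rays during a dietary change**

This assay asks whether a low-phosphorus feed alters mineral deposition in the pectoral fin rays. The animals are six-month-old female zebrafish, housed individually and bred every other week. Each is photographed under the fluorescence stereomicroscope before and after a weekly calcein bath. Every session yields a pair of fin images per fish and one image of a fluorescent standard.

1. **Confirm the sex and imaging site in the records.** Calcein labels the dead caps of breeding tubercles, which can shed within a day and regain staining after 7–14 days, imitating changes in bone. That requires exclusion by depth or position on adult jaws of either sex and on male pectoral fins. Female pectoral fins have no tubercles, so ordinary widefield measurement is appropriate here, even after breeding.

2. **Spread the anesthetized fish's fin flat and keep the camera settings fixed.** Folds and exposure changes alter brightness independently of mineral.

3. **Outline the same ray segments each week, using their joints as landmarks.** Consistent regions make sessions comparable. No patches of skin need to be left out.

4. **Compute F = (mean ray intensity − mean background) / mean standard.** This corrects for background light and lamp drift.

5. **Subtract the value before the bath from the value after it.** The difference separates new uptake from label retained from earlier weeks.

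6. **Compare diets with the fish as the replicate.** Rays from one animal are not independent.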